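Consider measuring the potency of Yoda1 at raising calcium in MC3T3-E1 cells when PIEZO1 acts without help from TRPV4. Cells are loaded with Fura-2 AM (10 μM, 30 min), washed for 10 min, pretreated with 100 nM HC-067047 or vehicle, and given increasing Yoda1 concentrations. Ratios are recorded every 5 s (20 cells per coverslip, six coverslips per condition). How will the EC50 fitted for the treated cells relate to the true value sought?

The treated cells give the desired value provided that HC-067047 removes most TRPV4 activity while sparing PIEZO1. Direct interference with Yoda1 activation could shift the curve to the right, but this would require submicromolar activity at a structurally unrelated channel. HC-067047 is a selective TRPV4 antagonist used here at a low concentration, and nothing given suggests such an effect. Even a small uniform reduction in PIEZO1 flux would mainly lower the maximum without moving the midpoint.

Incomplete TRPV4 block is the other consideration. MC3T3-E1 cells are murine, and the IC50 at mouse TRPV4 is roughly 20 nM, so 100 nM should remove roughly 80 to 85% of its activity. Even if TRPV4 normally supplied half the response, its remainder would be only about 15% of the treated signal. Shifting the EC50 severalfold would require that remainder to amplify the response strongly and very unevenly across Yoda1 concentrations. A small shift is much more likely.

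The fitted EC50 should therefore approximate the true potency of Yoda1 at raising calcium without TRPV4 assistance, with the antagonist kept present during the additions and the curve fitted to its own plateau. It remains a potency for the cellular calcium response, which need not equal binding affinity. Any clear difference from the vehicle curve is reasonably attributed to TRPV4.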